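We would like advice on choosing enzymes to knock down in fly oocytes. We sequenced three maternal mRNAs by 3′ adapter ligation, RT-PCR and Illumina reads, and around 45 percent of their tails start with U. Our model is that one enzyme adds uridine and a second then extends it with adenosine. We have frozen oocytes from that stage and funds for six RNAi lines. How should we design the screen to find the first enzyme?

The usual design would knock down candidate uridylyltransferases and repeat your assay, but it assumes that the oocytes contain as much junction U as the amplicons do. This assay can show U in about half of first positions when other methods find a few percent. You could spend all six lines chasing a technical signal, and another pass through your reads would not exclude that.

Use the frozen oocytes first. Make ribodepleted RNA-seq libraries and gather at least a few dozen reads crossing each transcript's genome-checked tail junction. At each early position, divide U calls by the tails covering it, then compare occurrence, frequency and placement with the amplicons. Sanger sequencing your PCR products would not suffice, because they carry the same ligation and amplification biases.

Junction U can be real. If yours replicates, confirm that individual reads contain U followed by A, then order lines against the uridylyltransferases expressed in ovaries. Verify any hit with the independent preparation. If it does not replicate, postpone the screen and report a possibly technical amplicon finding without the two-enzyme model.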